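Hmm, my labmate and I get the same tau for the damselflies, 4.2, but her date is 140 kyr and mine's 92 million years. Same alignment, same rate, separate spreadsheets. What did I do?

You almost certainly left out the sequence length. Your date is about 657 times hers, which is almost exactly the length of the standard 658 bp COI barcode.

The formula is t = tau / (2u), where u is the mutation rate for the whole sequence, so the per-site rate has to be multiplied by the number of sites analysed.

1. Check that your alignment is about 658 bp. If so, dividing your date by that gives 140 kyr and explains the gap.
2. Change your formula to =tau/(2*rate*length), keeping the brackets. With a rate per site per year, the result is in years.
3. If the length doesn't match, compare your value of u with hers, then work back through the cells for percentage, million-year and generation conversions.

Before either of you quotes the date, check where the rate came from. Working backwards, you both seem to have used about 2.3% per million years. If that is the usual insect mitochondrial figure from Brower (1994), it describes divergence between two lineages, and this formula needs the per-lineage rate, which is half of it, or 1.15e-8 per site per year. Both spreadsheets should then give about 280 kyr. If your source really gives 2.3% per lineage, her 140 kyr stands.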